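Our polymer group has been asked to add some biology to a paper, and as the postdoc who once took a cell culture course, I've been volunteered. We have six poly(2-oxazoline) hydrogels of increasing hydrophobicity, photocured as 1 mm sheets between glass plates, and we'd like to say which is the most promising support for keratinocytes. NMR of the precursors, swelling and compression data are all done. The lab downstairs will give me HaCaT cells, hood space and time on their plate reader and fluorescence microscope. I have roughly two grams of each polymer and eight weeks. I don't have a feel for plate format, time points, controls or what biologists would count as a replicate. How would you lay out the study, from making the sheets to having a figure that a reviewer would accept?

I'd measure toxicity, attachment and growth in three independent runs, each with fresh sheets and a different cell passage. That gives n = 3, averaging three discs per condition within each run. Allow two weeks for practice, four for runs and two spare.

Budget 0.5 g of each polymer per run. Wash sheets for three days in plenty of water, changed daily, since even clean precursors can leave residues that may hinder attachment and skew your ranking. Equilibrate in PBS, punch swollen 6 mm discs, disinfect in 70% ethanol for 30 minutes, rinse thoroughly and soak overnight in DMEM with 10% serum.

Seed 20,000 cells/cm² in 48-well plates, including tissue culture plastic controls and cell-free gel blanks. On day 1, move discs to fresh wells so you measure only cells on the gel. Read resazurin on the same discs on days 1, 3 and 7, transferring the medium to a black plate. Stain extra discs with live/dead and Hoechst on days 1 and 7, imaging five fixed positions each.

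For toxicity, give cells on plastic 24 hour gel extracts for a day, with untreated and Triton-killed controls. The usual pass is 70% viability.

Show images, attached cells per area, growth curves and extract viability, plotting each run and comparing gels by ANOVA with Tukey's test. Report modulus alongside, since stiffness also affects attachment.

Hydrophilic poly(2-oxazoline)s often resist cells, so pilot attachment early. Include a few discs washed for longer, and extend the wash for all six if counts rise. If nothing sticks, couple collagen to all six with sulfo-SANPAH.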